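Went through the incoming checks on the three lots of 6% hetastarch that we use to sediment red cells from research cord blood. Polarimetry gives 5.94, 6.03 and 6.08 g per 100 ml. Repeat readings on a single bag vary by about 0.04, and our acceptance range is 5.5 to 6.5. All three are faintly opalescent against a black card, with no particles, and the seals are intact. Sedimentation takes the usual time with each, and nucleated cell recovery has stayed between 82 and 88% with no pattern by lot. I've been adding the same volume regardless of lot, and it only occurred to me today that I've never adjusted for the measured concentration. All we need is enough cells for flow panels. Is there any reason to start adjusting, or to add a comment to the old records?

No, there is no reason to adjust the volume or to add a comment to the old records. All three lots are comfortably within your acceptance range, and adding a fixed volume of nominal 6% hetastarch is normal practice.

The furthest lot is only 1.3% from nominal, and the highest and lowest differ by about 2.3%. Some of that difference may be real, given repeatability of about 0.04, but it is too small to matter. If you add one volume of starch to five of blood, for example, the final concentration runs from 0.99 to 1.01%. Differences between cord blood units in haematocrit and time since collection, and how closely you draw off to the red cell interface, will affect recovery far more.

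Your results agree with that, since sedimentation takes the usual time and 82 to 88% recovery with no pattern by lot is good for this method. Faint opalescence is also normal for hetastarch, because the large molecules scatter light.

The old records already describe what you did, using material that passed its checks, so there is nothing to correct. Carry on with the same volume for all three lots, and for any future lot that passes.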